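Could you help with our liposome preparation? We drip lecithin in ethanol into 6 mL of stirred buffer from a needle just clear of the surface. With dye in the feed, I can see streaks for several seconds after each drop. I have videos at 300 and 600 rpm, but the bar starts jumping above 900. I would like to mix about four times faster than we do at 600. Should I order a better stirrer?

Your times arise from two things together: how each drop enters and how the circulation spreads it. A fall of a few centimetres can shorten mixing five- to eightfold, rivalling doubled speed, though weak stirring may cancel the gain. Before buying anything, clamp the needle 0, 1.75 and 3.5 cm above the liquid at each of 200, 400 and 800 rpm. Film four additions per pairing, and compare times to even colour against their scatter. That gain is unverified for your liquids, so let these measurements decide, then check liposome size, polydispersity and recovery.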